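An immunologist would assume that antibody caught on a tiny particle came from the cell sitting inside. Yet while cells are loaded together, even on ice, antibody drifts between particles and makes idle cells look productive.

Likewise, a root cell may glow without expressing a fluorescent reporter, because some reporter protein escapes from next door. Both readouts credit the recipient with making what it merely received.

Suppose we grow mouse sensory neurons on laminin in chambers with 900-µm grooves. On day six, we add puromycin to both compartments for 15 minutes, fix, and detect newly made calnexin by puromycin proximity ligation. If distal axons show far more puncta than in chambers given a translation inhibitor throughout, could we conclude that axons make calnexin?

Here too, origin is inferred from location, with another producer connected. Anything exported will be credited to its destination. Cell bodies correspond to the secretors and axons to their neighbours, so axonal synthesis could be overstated. Inhibiting both cannot separate them.

You could report only newly made calnexin in axons. In rat cortical neurons, labelling cell bodies alone can give axonal signal across 750 µm within 15 minutes, by an unknown route. Check your neurons as follows.

1. Pulse axons only, keeping their compartment at the lower volume, and fix immediately.
2. Confirm that their cell bodies are virtually blank.
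3. Pulse only the somatic side of sister chambers, reversing the volumes, and count axonal puncta.
4. Claim local synthesis if axon-only signal exceeds inhibitor-pretreated background, more confidently if it also exceeds this crossover.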